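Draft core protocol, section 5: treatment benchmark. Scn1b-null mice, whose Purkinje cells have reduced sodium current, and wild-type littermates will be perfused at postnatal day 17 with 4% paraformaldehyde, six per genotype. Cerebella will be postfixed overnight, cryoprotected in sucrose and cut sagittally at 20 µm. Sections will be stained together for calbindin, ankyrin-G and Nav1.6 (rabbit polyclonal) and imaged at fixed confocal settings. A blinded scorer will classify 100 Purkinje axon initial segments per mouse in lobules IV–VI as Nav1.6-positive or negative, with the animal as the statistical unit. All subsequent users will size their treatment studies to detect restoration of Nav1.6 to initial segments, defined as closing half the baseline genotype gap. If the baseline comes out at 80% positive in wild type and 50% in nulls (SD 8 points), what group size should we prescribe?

The arithmetic is straightforward. Half the gap is 15 points, and with an SD of 8, assuming a two-sided 5% test and 80% power, we need six mice per group. Before everyone inherits that number, though, we should ask whether the gap measures missing Nav1.6.

Staining together, fixed settings and blinding deal with batch and scorer effects, and using the animal as the unit avoids false replication. Calbindin and ankyrin-G let us find initial segments independently of the channel. Reduced sodium current makes a deficit plausible, but it cannot tell us how many segments lack the protein.

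The wild-type value is harder to dismiss. By day 17 we would expect nearly every Purkinje initial segment to carry Nav1.6, yet one in five scores negative. Immaturity could contribute, and so could sectioning, although a segment with clear ankyrin-G should usually show its channels too. More concerning, sodium channel staining at initial segments is sensitive to aldehyde fixation, and we follow 4% perfusion with an overnight postfix. If that pushes the signal toward the detection limit, a modestly dimmer segment in a null becomes a negative one. Identical processing would not protect us, because both genotypes would face the same misleading threshold. We could get a reproducible 30-point gap whose size depends on fixation, and later mistake a small gain in brightness for channels returning to empty segments.

More animals would not expose that, but a small comparison could. We can perfuse about three mice per genotype, split each cerebellum, postfix one half briefly and the other overnight, then stain them together and compare positive fractions and intensities. If brief fixation brings wild type toward 100% and changes the gap, we need a new baseline under that condition.

We should therefore prescribe no group size until that comparison is done, and adopt six per group as the minimum only if the gap and SD hold. I am confident in the calculation, while masking remains a substantial but unproven risk.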